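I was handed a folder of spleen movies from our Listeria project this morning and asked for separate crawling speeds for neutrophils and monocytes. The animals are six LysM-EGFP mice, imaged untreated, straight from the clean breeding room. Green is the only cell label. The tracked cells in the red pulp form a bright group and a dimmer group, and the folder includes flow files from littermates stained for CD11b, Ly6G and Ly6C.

Everything depends on whether brightness tells me the cell type in these particular animals. It would fail in an established splenic Listeria infection, where neutrophils and inflammatory monocytes carry similar amounts of EGFP and their histograms largely overlap. With movies of foci a day or two after inoculation, I would have to pool the tracks as myelomonocytic cells.

These six mice were never inoculated, though. They are in the resting state, where neutrophils are EGFP-high and monocytes are EGFP-intermediate, so the ordinary assignment applies. The littermate files match that state and can supply the usual supporting plot.

I will compare intensities at similar imaging depths, put the threshold in the valley between the two groups, and call the bright tracks neutrophils and the intermediate tracks monocytes. For each track, I will divide path length by elapsed time. Then I will take the median for each cell type in each mouse and report the six pairs of values as speeds in the resting spleen.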